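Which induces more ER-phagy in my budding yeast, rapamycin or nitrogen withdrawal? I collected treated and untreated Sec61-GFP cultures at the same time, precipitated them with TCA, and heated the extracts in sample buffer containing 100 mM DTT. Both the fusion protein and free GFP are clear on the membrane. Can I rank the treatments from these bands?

Free GFP records delivery to the vacuole followed by proteolysis in the living cell. When cultures are treated with DTT, that proteolysis can stall, so blots understate ER-phagy and delivery needs imaging. Your DTT appears only in the sample buffer, after TCA had stopped all processing, so it cannot have that effect.

Go ahead with densitometry. Divide free GFP by the sum of the free and full-length bands, subtract the untreated fraction, and compare independent replicates. The larger increase identifies the stronger inducer at your dose and harvest time.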